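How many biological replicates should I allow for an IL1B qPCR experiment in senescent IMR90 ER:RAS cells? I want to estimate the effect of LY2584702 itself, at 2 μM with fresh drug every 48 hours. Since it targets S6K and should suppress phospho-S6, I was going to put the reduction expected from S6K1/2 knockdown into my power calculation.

Borrowing the knockdown effect will give you too few replicates. Your regimen suppresses phospho-S6, but its effect on IL1B is slight and smaller than knockdown's.

Pilot vehicle, drug, scrambled siRNA, combined S6K1/2 siRNA and 25 nM Torin1 on one timetable across independent inductions. Read IL1B, IL1A and phospho-S6 on the same day. Correct the dosing if phospho-S6 persists, and troubleshoot if knockdown or Torin1, your positive controls, fails to lower cytokines.

Take the drug-versus-vehicle difference in mean ΔCt as d and the standard deviation between biological replicates as s. For 80% power at a two-sided 5% level, you need roughly 16 × (s/d)² replicates per group. Halving the effect quadruples that number.

Is this certain to deliver a detectable reduction? No. A small pilot estimates a slight effect imprecisely, and replication cannot make the drug stronger. Recalculate with a smaller d to see how much your answer shifts. Since the compound itself is your subject, keep LY2584702 and use the more conservative replicate number.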